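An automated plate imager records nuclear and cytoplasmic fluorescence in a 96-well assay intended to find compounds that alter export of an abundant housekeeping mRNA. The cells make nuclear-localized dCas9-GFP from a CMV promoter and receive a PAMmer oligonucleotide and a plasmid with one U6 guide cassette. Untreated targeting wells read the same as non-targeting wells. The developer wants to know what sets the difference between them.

Consider a simplified cell with P dCas9 molecules and n cassettes per plasmid, each sustaining g guides at a fixed plasmid dose. Every working complex needs one guide, so the loaded pool is at most

L = min(P, ng).

Suppose a fraction f of this pool leaves the nucleus on plentiful mRNA, while a small fraction b of all protein leaks out regardless. Then

specific signal/background ≈ fL/(bP).

When guide is scarce, this becomes (f/b)(ng/P). Longer exposure scales both signal and leakage, and extra protein worsens the contrast. With n = 1 and CMV making P large, labeling can be invisible, while much of the unloaded pool, P − L, collects in nucleoli.

The remedy is to raise n and lower P. Place three to six cassettes on one plasmid, each comprising U6 promoter, spacer, scaffold and terminator. Where possible, use Tet-On dCas9, induced just enough to show nuclei. Retain the PAMmer.

Guide shortage is inferred from localization, and output need not scale linearly. Test one, three and six copies: the background-subtracted cytoplasmic-to-nuclear ratio should increasingly exceed that in copy-matched non-targeting wells.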